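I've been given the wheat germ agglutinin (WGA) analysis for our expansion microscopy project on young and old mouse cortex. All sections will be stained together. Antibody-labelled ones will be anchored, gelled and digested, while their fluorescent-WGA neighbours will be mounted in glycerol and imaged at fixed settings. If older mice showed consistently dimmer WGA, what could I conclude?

Most people would ask about staining batches, but there is only one. I'm more interested in whether a disruptive step lies between labelling and measurement, since fragile attachments can fail there and mimic absence. A yeast protein can be missing from isolated stress granules, probably because it lets go when the cells are broken.

WGA can similarly escape expansion gels, probably having too few lysines to anchor well. Labs report differing outcomes, so anyone expanding it should check, and pilot biotinylated WGA with acrylamide-modified streptavidin and a biotin dye.

But that loss needs the stained section to go through gel processing, and mine go straight onto slides. Ordinary fluorescent WGA works there. I'll subtract background, compare matched regions with the mouse as the replicate, and report a consistent decrease as lower WGA binding in older cortex.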